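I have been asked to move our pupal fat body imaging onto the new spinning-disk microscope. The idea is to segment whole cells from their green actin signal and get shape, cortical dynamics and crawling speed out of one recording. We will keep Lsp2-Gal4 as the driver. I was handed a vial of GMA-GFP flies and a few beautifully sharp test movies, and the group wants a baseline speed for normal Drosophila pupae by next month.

What I need first is a label that leaves the speed alone. A different microscope cannot undo what an actin-binding protein does inside a cell, and if I track only the green signal, every cell I measure carries that protein.

The sharp movies do not reassure me. Utrophin-GFP slows these cells and shows it through dense, stable meshwork, bundles and internal rings. GMA-GFP also shifts speed, apparently downwards, with none of those signs and for unknown reasons. Its history in this tissue is therefore no guarantee. I will switch to LifeAct-GFP, which makes no significant difference to speed here, despite its problems elsewhere.

Then I will check my own line.

1. I will make two Lsp2-Gal4 genotypes, one with nuclear mCherry alone and one with LifeAct-GFP as well.
2. I will record about 20 pupae of each for three hours, beginning 16 hours after puparium formation. Widefield would suffice if the spinning disk is booked, provided both groups use the same instrument.
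3. I will stick to the thorax and 90-second frames, expecting around 3 µm/min. Abdominal cells or sparser frames would give lower values.
4. I will track nuclei automatically in Z projections for both groups, fix errors, and discard tracks under 90 minutes.
5. I will divide path length by duration and average within each pupa. Bias is the LifeAct mean divided by the control mean, minus one, and resampling pupae will give me a confidence interval.
6. I will image horizontally moving cells on the spinning disk every 30 seconds for 20 minutes. I want roughly two waves per cell, peaking at the rear, and a changing meshwork over only part of the cortex.

Both the dynamics and the bias must pass. We may later chase effects of 15%, so an interval reaching that far is inadequate even if it includes zero. Expression level may contribute to the differences between reporters, so any new insertion gets checked again.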